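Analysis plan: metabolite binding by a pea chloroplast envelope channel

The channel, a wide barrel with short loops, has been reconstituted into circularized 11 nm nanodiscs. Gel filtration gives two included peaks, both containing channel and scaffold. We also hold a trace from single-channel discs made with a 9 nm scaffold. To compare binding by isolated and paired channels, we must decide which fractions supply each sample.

These peaks arise from particles whose perimeter is capped by a closed belt. A second channel displaces lipid and can make the disc more compact, so ranking occupancy by apparent size could swap our samples. If two barrels together span the roughly 9 nm bilayer, we will provisionally label the later peak as paired. Overlap with the 9 nm preparation will not count as evidence of single occupancy. Because evidence for this reversal is narrow, we will pool each peak separately and count channels in cryo-EM class averages before interpreting binding.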